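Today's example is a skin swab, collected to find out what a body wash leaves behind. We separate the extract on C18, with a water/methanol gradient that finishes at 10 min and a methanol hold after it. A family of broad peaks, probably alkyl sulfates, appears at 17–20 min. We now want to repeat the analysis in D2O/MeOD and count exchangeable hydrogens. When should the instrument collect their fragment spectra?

These late peaks arise because long apolar tails keep the surfactants on the column into the hold. With deuterated eluents, such molecules can emerge as much as ten minutes sooner, crowded into sharper peaks near the gradient's end. Wait until seventeen minutes and you may have missed them. So acquire and match from eight minutes to past twenty, since some may not move, and look first between ten and thirteen. The cause is unsettled and few conditions have been tested, so check your column with a late surfactant standard in both eluents.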